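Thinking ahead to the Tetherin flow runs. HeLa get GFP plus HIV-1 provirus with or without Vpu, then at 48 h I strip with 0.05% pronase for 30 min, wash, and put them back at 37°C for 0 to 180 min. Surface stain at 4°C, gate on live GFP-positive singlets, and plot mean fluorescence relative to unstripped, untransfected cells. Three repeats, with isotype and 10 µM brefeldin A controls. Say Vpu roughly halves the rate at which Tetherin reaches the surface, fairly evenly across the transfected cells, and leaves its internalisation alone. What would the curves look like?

Let's draw the surface pool with one arrow in, delivery, and one arrow out, internalisation. After stripping, the initial slope reflects delivery, the plateau is delivery divided by the internalisation rate constant, and that constant sets how quickly the curve bends. Halving delivery therefore halves both the slope and the plateau, while leaving the time to half-plateau about the same.

Could using the mean mislead us? It could if a bright minority dominated, or if Vpu acted in only some cells. Here the effect is fairly even and we gate on transfected cells, so the whole distribution shifts and the mean tracks it. Percent positive would be less faithful, because both groups could cross the gate and look fully recovered despite a twofold difference.

What about background and incomplete stripping? If they contributed, say, 10 units, true recoveries of 60 and 30 would read as 70 and 40. That softens the difference without hiding it, and our isotype and time-zero samples let us account for it. Our common untransfected reference also preserves the difference in height.

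So we expect two curves starting near the stripped baseline, rising and gradually flattening. Without Vpu, the signal heads towards roughly the unstripped level, though it may not arrive by 180 minutes. With Vpu, we see about half the initial slope and about half the recovered signal at each time. Brefeldin A should lower both curves to the extent that recovery depends on secretory traffic, with any remaining rise coming from recycling or protein already past the block.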